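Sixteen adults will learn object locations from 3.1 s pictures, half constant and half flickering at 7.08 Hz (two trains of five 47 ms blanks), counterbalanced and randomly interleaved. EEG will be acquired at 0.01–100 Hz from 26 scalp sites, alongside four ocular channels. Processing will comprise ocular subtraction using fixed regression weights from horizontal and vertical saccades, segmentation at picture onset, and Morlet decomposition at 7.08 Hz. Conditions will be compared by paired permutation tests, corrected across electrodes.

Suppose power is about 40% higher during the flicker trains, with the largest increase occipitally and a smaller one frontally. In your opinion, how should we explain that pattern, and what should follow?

Visual cortex follows periodic changes in luminance, so blanks repeating at 7.08 Hz should raise power at that frequency, chiefly over the back of the head. Counterbalancing and random interleaving make picture content and drifting alertness unlikely explanations.

Could the flicker instead provoke blinks or eye movements that survive the regression? Weights derived from saccades do correct blinks imperfectly. However, ocular potentials are largest beside the eyes and fall steeply towards the occiput, so any residue would give the opposite gradient to the one described. Blinks also carry most of their energy below about 5 Hz, and they would not keep pace with blanks arriving every 141 ms. The eyes therefore cannot reasonably account for this pattern, while a weaker frontal increase is expected as a posterior signal conducts through the head.

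The increase is best explained as a visual response evoked at the flicker frequency. The manipulation has worked, and the next step is to test whether location memory differs between flickering and constant pictures.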